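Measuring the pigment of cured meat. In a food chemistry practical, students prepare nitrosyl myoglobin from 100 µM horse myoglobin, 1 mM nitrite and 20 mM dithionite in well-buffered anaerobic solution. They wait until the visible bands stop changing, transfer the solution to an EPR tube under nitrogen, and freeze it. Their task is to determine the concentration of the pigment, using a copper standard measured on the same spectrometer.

A hurried comparison of peak heights would give the wrong concentration, because pigment and standard have different line shapes. Record both at the same temperature without saturation, and multiply the standard's concentration by the ratio of sample to standard double integrals.

The preparation itself is sound. Excess NO donor becomes necessary when a heme keeps shedding NO and exhausts a small reductant supply in replacing it. Here dithionite is in two-hundredfold excess over protein, and ferrous myoglobin holds NO very tightly. Students can measure the tubes as prepared.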